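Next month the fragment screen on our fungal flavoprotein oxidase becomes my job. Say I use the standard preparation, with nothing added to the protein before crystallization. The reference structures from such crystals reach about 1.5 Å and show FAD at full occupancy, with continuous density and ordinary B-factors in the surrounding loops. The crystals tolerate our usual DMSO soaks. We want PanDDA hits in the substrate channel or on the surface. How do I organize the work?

The FAD site is already full, and the loops around it are ordered. Nobody adds cofactor, so the enzyme must carry it through purification, and these are cofactor-bound crystals as they stand.

The choice of crystal form can become a problem when an enzyme is crystallized with its cofactor site empty and the binding loops are left disordered. Such crystals may diffract very well and still bury PanDDA in false events. My reference structures show the state that adding cofactor would be meant to achieve, and we aren't after the FAD pocket. I can go straight to the ordinary workflow.

1. I'll grow the whole supply from the standard preparation under the existing conditions, so that the crystals resemble each other as closely as possible.
2. I'll soak the library using our usual fragment concentration, DMSO level and timing, and record which compound goes into each drop.
3. I'll flash-cool two crystals for each fragment, so that one poor mount doesn't cost me a compound.
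4. I'll collect and process all the datasets in the same way. The search model will be our best reference structure, with FAD and every residue the density supports.
5. I'll run PanDDA and work through the event maps, covering both the substrate channel and the surface sites.
6. I'll build and refine the convincing ligands. Where extra density remains beside one, I'll model an alternative protein conformation if that is what it shows, since fragments can stabilize one.
7. I'll group the hits by site and pass the structures to the chemists.

The practical work is mostly making enough crystals, which means twice the number of fragments plus spares. I'll book the beam time and start the trays with the protein just as it comes off the column.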